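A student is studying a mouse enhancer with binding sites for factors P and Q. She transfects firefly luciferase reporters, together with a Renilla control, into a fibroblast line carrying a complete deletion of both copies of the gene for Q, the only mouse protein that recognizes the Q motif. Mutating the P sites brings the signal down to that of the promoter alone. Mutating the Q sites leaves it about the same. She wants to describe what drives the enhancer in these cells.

**Question 1. When would this pattern be too ambiguous to interpret, and is it so here?**

It would be ambiguous if P and Q were present in the same cells. P might then serve to stop Q from repressing. Removing the P sites would release that repression, while removing the Q sites would change little. Only mutating both and looking for recovery would distinguish this from activation. These fibroblasts cannot make Q, however, so there is no repression by Q to release. She can interpret the single mutants in the usual way without building the double.

**Question 2. How should she calculate the effects?**

First, she should check that neither mutation disrupts an overlapping site or creates a new one. Second, she should subtract the readings of untransfected wells from both luciferase signals. Third, she should divide firefly by Renilla in each well to correct for transfection efficiency. Fourth, she should average the replicate wells and divide each construct's value by the wild-type value from the same plate, including the promoter-only construct as a baseline. Finally, she should repeat the transfection on separate days and report each relative activity with a confidence interval, treating each day as one replicate. A value near one means that the sites contribute little, and a value near the baseline means that the enhancer depends on them.

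**Question 3. What should she conclude if the pattern repeats?**

The P sites are required for enhancer activity in this line, and P is a plausible activator. The Q sites are dispensable, as expected when their protein is missing. As with any site mutation, the direct evidence concerns the DNA, so identifying the bound protein and its mechanism takes independent evidence. Her conclusion applies to these fibroblasts and makes no claim about cells that contain Q.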